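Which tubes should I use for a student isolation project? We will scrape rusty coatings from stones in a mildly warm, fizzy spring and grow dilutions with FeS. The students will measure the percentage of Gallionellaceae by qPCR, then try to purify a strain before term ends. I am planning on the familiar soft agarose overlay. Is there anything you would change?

Swap the overlay for spring-matched liquid, and give the cells a shelf. Pour plain agarose, tilt the tube, and set the FeS plug so that some base stays bare. Inoculate 10^-4 to 10^-6 dilutions and sample that surface after two weeks.

Highly diluted Gallionellaceae-rich mats yield a large majority this way, while soft agarose leaves over nine-tenths other bacteria. Other spring material seems to respond similarly, though sparse populations remain uncertain, so include matched semisolid duplicates for comparison. Start with shelves, and have students identify their strains, since the commonest lineage can slip through.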